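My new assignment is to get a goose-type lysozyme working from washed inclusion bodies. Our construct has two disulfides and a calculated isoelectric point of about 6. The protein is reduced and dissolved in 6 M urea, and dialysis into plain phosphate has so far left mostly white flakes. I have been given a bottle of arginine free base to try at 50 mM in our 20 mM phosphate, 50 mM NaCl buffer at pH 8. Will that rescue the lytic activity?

Arginine free base changes two things in a weak phosphate buffer: it supplies arginine, and it drives the pH to roughly 10–10.5. Either might suppress the flakes. If I automatically titrate back to 8, I could discard the useful change and blame the additive.

I want four baths, then. The first is our finished pH 8 buffer plus 8.71 g/L free base, measured cold and never readjusted. The second and third are that mixture lowered to 9 and 8 with HCl. If I can spare the protein, the fourth is carbonate without arginine, matched to the first bath's pH.

After stepping the urea down on ice, I will load small bags at no more than 0.5 mg/mL. They will dialyse separately in the cold for 16 hours, plus eight after a change. Total lytic activity, assayed at a shared pH, settles where the bulk goes, because a clear sample could still be misfolded.

I cannot assume alkali will win, since the evidence is slight and many proteins refold near 8. It also encourages deamidation and carbamylation, so I need fresh urea and prompt handling.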